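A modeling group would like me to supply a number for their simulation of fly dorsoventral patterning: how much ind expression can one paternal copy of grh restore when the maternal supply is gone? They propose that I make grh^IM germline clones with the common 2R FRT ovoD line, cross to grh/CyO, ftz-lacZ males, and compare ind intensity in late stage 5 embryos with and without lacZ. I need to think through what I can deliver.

Each intensity value comes from an embryo with two histories: the germline that made its egg, and the sperm that fertilized it. The modelers' number depends on my knowing both, and their proposal has trouble with each.

The egg is the bigger problem. Zygotes with a grh allele over the common 2R FRT ovoD chromosome don't survive, so I would have no clone-bearing females. Ahead of any stock building, I'll mate balanced ovoD males to balanced females from two independent grh lines and a grh-positive FRT control, omitting heat shock. I'll score about 100 adults apiece. Viability predicts about 33 without a balancer, and their absence from just the two grh crosses demonstrates the incompatibility.

Unless those females turn up, I'll induce FLP recombination in FRT42D grh^IM/FRT42D GFP females, with maternally expressed GFP, and use fathers that have no GFP. Before fixation I'll collect the nonfluorescent embryos by hand, since eggs from heterozygous germlines glow. The yield will be small, so ind, lacZ and a reference probe will share one hybridization.

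Next comes the sperm. Half my sorted embryos should get the paternal grh mutation, and half the balancer. Yet lacZ stripes appear to be very uncommon without maternal grh, for reasons that remain open. A stripeless group could therefore mix both genotypes and distort the estimate. I'll stain GFP-negative and GFP-positive siblings side by side at matched stages, and trust the marker only if roughly half of each shows stripes.

Nor can ind stand in for genotype. It runs from a faint, narrow stripe to nearly absent in these embryos, and calling the worst ones nulls would assume the very rescue I'm asked to measure.

If the marker passes, I'll send the rescue estimate. Otherwise, I'll send the pooled distribution with zygotic genotype marked unknown, and tell them to leave that parameter free.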